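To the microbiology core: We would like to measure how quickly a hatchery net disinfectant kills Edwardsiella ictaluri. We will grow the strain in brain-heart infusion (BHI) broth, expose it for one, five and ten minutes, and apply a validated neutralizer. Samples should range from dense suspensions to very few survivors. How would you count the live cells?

Your most important samples will be the sparsest, and any colony count asks those few cells to grow unaided. Good growth in broth doesn't guarantee that, because cells in bulk can detoxify surroundings that defeat them singly.

The natural choice would be BHI agar, but on it this organism can yield patches without individual colonies, probably owing to peroxide in the medium. Scattered survivors could go unseen, and you would recommend too short a soak.

We would spot tenfold dilutions on BHI agar containing 100 U/mL bovine liver catalase, which restores discrete colonies. Add the fresh, filter-sterilized enzyme once the agar is down to 45–50 °C, since heat destroys it. Put treated and untreated samples from three cultures on the same batch, incubate at 30 °C, and read the next day and again at 48 hours. Multiply mean colonies per spot by the dilution factor and divide by the spot volume in millilitres. If you move on to dirty nets and need selective agar, keep the catalase in it, and use nonselective catalase agar as your recovery standard.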